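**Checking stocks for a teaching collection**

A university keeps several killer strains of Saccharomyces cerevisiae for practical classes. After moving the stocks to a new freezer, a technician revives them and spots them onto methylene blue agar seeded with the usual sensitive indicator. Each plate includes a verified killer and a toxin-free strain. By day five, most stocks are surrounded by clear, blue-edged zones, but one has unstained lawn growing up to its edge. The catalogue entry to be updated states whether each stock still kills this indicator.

The scoring of a spot assay should match the claim being made. When the claim is that a lawn yeast has no response to a toxin, clearing and staining are insufficient, even with colony counts. Living cells may respond by elongating within a late white halo, and detecting that requires longer incubation, microscopy and a matched toxin-free producer. Here the catalogue records only killing of a known indicator, so conventional scoring answers the question.

Proceed as follows.

1. Confirm that the plates were prepared and incubated under the collection's usual conditions, typically near pH 4.6 and at room temperature. Many killer toxins lose activity when the medium is too warm or insufficiently acidic.
2. Check that each lawn is even. A bare patch left during spreading can resemble inhibition.
3. Read the controls. The verified killer should give a zone with blue staining, and the toxin-free strain should give neither. Repeat any plate on which a control fails.
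4. Measure each clear zone from the edge of the spot to the start of lawn growth. This records inhibition.
5. Note separately whether the bordering lawn is blue. Dead cells retain the colour, whereas living cells keep it out or reduce it to a colourless form.
6. Check that every stock grew well at its spot and that replicate plates agree, since a poorly revived culture gives no fair test.
7. Enter the result together with the indicator strain, medium, temperature and day of reading.

Stocks with clear, blue-edged zones are listed as retaining killer activity. Provided the checks pass, the remaining stock is listed as "no killing detected; morphology not assessed" and should be replaced from a backup vial before it is used in class. The day-five reading completes the job, and the plates can be discarded.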